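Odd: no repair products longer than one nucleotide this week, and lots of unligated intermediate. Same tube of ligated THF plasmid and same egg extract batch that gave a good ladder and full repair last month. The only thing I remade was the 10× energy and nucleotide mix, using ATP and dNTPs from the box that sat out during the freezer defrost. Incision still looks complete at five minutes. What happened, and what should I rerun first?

The new mix is almost certainly the problem, most likely because it isn't keeping ATP up. Incision needs no ATP, and pol beta can add one nucleotide without it. But pol beta can't remove the THF residue, so finishing depends on long-patch repair, and both PCNA loading and ligation need ATP.

These are the possibilities, in order:

1. The ATP supply has failed. ATP itself usually survives a brief thaw, so also suspect the creatine phosphate and especially the creatine kinase if they were in that box. Extract quickly exhausts ATP without regeneration. Replace all three.

2. The dNTPs are degraded or too dilute. Synthesis would stall after the first nucleotide, particularly if that one is your separately added label, leaving too little flap for processing. Use fresh stocks.

3. The mix was made up incorrectly. Check for an omitted component, a dilution error, unneutralized ATP or a changed magnesium balance, since ATP binds magnesium. Spot some on pH paper, expecting about 7.

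First rerun the same plasmid and extract with the suspect mix, a completely fresh mix, the suspect mix plus fresh ATP and regenerating system, and the suspect mix plus fresh dNTPs. Add last month's mix if any is left. Use stocks that missed the defrost and follow your original recipe. Typical final concentrations are 2 mM ATP, 20 mM creatine phosphate, 5 to 50 µg/ml creatine kinase and 20 to 50 µM unlabeled dNTPs. Take samples at 5, 30 and 60 minutes.

Whichever supplement restores the ladder and ligated product identifies the culprit. If only the completely fresh mix works, several components are bad or the recipe went wrong, and you can simply discard the suspect mix and carry on. If nothing works, check whether the extract also warmed during the defrost and try an aliquot stored elsewhere.

Freeze the good mix in single-use aliquots, add the kinase separately on the day, and save a few aliquots for checking the next batch.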